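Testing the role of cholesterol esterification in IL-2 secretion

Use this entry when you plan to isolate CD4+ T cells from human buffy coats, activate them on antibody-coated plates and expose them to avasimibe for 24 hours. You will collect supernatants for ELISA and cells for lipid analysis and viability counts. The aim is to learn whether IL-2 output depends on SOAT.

1. Plate vehicle, avasimibe, pactimibe and eliglustat conditions from every donor on the same day. This step matters most. Avasimibe also suppresses glucosylceramide synthase (GCS) in these cells, markedly depleting plasma membrane hexosylceramide and increasing ceramide. Low esters in living cells therefore cannot tie an IL-2 change to SOAT.

2. Use a non-toxic pactimibe dose that equals avasimibe in ester depletion. Pactimibe does not detectably suppress GCS here, so matching the depletion makes it a fair test of esterification.

3. If eliglustat is unavailable, use a GCS knockout. Agreement with PDMP alone does not implicate GCS, because PDMP also reduces ceramide kinase activity and causes lysosomal cholesterol build-up in some cell lines.

4. At harvest, measure IL-2, viability, esters, and plasma membrane hexosylceramide and ceramide in all conditions. The lipids show which pathways each treatment actually disturbed.

5. Calculate (hexosylceramide/ceramide in the treated sample) ÷ (hexosylceramide/ceramide in its matched vehicle). This removes variation in membrane yield. Plot each lipid as well, since either can move the ratio, and a hexosylceramide fall matters even when ceramide is flat.

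6. If only ceramide increases, test SOAT genetically and assay GCS before seeking another route, because galactosylceramide can obscure a drop in glucosylceramide. Incubate 40 µg of lysate protein for 30 minutes at 37 °C with 10 µM NBD-C6-ceramide and 2 mM UDP-glucose in 50 mM HEPES (pH 7.4), 25 mM KCl and 5 mM MnCl2. Resolve the extracted lipids on a thin-layer plate in chloroform/methanol/water (65:25:4), and measure fluorescent glucosylceramide relative to vehicle and D-PDMP controls.

7. Compare the IL-2 responses with that to avasimibe. Record SOAT as the favoured explanation when only pactimibe matches and its sphingolipids are unchanged. Record GCS when only eliglustat or the knockout matches. When both match, carry both forward as possible contributors.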